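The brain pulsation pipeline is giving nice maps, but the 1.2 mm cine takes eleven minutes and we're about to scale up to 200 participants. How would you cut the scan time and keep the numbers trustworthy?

I would try 1.5 to 1.8 mm, which takes roughly seven to five minutes in 3D at the same coverage. With phase-based optical flow, coarser voxels can inflate displacement, possibly because CSF brightness changes mimic motion. That limit is approximate, so validate your choice.

1. Trim unused coverage and, if needed, up to double the acceleration, using compressed sensing or parallel imaging in both phase directions for 3D. Preserve temporal resolution and keep temporal regularisation light, as it flattens pulsation.
2. If you have raw data, crop and undersample k-space first to find where the numbers drift.
3. Scan 10 to 12 people twice with each protocol, including some resembling your cohort. Match smoothing in millimetres, and compare regional bias and repeatability against a preset limit, such as 10%.
4. Freeze the protocol and reconstruction before recruiting.

If that fails, validate 1.2 mm with doubled acceleration the same way, or use a 1.2 mm slab if only one region matters.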